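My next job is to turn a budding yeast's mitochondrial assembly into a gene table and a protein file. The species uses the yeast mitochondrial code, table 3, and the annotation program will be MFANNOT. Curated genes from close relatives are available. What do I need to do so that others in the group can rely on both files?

Most people would select table 3 and accept the output. Yet that setting can misplace 5′ ends at AUA codons, probably because it treats AUA as methionine. I will run tables 3 and 4 on the assembly and the curated Saccharomyces cerevisiae reference, then compare the raw starts with curated homologs. Table 4 may recover conserved AUG starts that table 3 misses. Its proteins are unsuitable here, since it mistranslates CUN and AUA in this yeast. Wherever it recovers those starts, I will keep its coordinates and translate separately with table 3.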